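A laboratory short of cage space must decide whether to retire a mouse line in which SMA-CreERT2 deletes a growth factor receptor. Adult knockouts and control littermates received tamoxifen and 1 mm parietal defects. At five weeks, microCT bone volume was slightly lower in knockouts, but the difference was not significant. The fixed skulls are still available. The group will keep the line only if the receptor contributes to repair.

**Do the scans justify retiring the line?**

No. This driver targets the outer periosteum and leading edge but largely spares the dural surface, where about 60% of new bone forms. Sum each site's share times its loss: halving the targeted bone gives 0.4 × 0.5 = 20%. If old bone constitutes 70% of the measurement, that becomes an easily missed 6%.

**Which measurement should decide?**

Use new bone area where Cre acts, confirming those sites beforehand in injured reporters on the same tamoxifen schedule. Prepare decalcified, H&E-stained sagittal sections through the defect center, retaining both surfaces and at least 0.5 mm of flank. Following the cement line, trace outer, edge and dural new bone separately. Average per mouse and test genotype at each site.

**How should the findings guide the decision?**

Losses at the labeled sites support keeping the line. Retire it only if confidence intervals there exclude a worthwhile effect, since wide intervals call for more mice. Unchanged dural bone cannot show whether dural cells need a receptor that most of them still carry.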